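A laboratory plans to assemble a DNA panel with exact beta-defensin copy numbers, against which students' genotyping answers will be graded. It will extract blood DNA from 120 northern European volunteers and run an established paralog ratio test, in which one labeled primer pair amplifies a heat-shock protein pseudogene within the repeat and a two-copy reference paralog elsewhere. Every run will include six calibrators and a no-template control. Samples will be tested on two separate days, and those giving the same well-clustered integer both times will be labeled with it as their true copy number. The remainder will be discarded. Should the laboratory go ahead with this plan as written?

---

What the panel needs is the number of defensin repeats, while what the assay records is the ratio of two PCR products. Sharing a primer pair removes much of the difference in amplification efficiency, the calibrators correct the scale of each run, and the blank catches reagent contamination. Fresh blood avoids cell line artifacts. Random error makes neighboring integers harder to separate at high copy number, but testing twice and discarding ambiguous samples reduces that problem, at the cost of losing some high copy samples.

That leaves the conversion from ratio to repeats. It requires that, in each volunteer, every repeat contributes one amplifiable pseudogene and the reference contributes exactly two copies. An established assay can satisfy this in most people and still fail in some. A variant under a primer could silence one repeat, so that five copies read as four. Loss of amplification from one reference allele could make three read as six. A rearrangement separating the pseudogene from the defensin genes could also mislead.

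Would the planned checks catch these? They are properties of the donor's DNA, so they would recur on both days, and they can land squarely on an integer. The calibrators are other people's DNA and would look normal. Northern European ancestry probably makes unfamiliar variants less likely, but does not exclude them. I expect most labels to be right, though with 120 donors a few reproducibly wrong ones are a realistic risk whose frequency I cannot pin down. That might be tolerable in a population survey, but an answer key could penalize a student whose different method gave the correct result.

The laboratory should not go ahead exactly as written. It should confirm each retained sample with an independent assay, such as droplet digital PCR targeting DEFB4 against a different reference locus, and assign a true copy number only where the two methods agree.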